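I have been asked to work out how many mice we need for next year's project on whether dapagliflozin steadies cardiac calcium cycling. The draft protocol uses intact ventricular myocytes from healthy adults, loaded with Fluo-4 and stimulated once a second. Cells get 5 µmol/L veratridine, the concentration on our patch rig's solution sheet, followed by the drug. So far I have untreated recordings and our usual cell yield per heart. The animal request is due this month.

The mouse number depends on how many cells finish the protocol and how variable their responses are. Both depend on the veratridine dose, and at 5 µmol/L I expect irreversible calcium overload.

That concentration suits a clamped cell, whose voltage is imposed and whose sodium is dialyzed. Ours will gain sodium with each beat and load calcium through sodium/calcium exchange. A few modified channels are enough, so the patch recipe could be a hundredfold too strong or worse.

I will budget a pilot beginning at 20 nmol/L, where extra transients can appear within minutes. I will record continuously and count peaks that match no stimulus. If cells head toward hypercontracture, I will reduce the dose, and if they stay regular, I will edge upward. The evidence for this starting point is narrow, so our own cells must settle it.

Once events persist for a full run, I can record baseline, veratridine, added drug, and drug washout in each cell. The completion rate and the variation in paired counts, within and between hearts, will then feed the power calculation.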